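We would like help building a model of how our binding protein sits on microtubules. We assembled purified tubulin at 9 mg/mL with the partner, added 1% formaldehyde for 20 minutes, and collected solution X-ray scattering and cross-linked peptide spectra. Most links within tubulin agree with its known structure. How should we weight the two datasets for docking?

What stands out is the 1% formaldehyde on a purified assembly. Outside cells, that dose can disrupt filaments and aggregate protein within 10 minutes, so docking could fit contacts created by the treatment. Most links can look structurally reasonable despite such damage, and no weighting corrects it.

Secure trustworthy inputs first. Treat a new preparation with fresh 1 mM BS³ in amine-free buffer near pH 7.4, sampling around 30 minutes and quenching with 20-50 mM Tris, pH 8. BS³ ordinarily preserves scattering at 1-10 mM for up to an hour, while 0.1% formaldehyde gives you only about 20 minutes.

Pellet an untreated aliquot, cross-link its supernatant identically, and subtract that signal at matching times. Experience with filaments is limited, so compare against untreated microtubules carrying your partner. Discard conditions that blur the oscillations or add intensity below q of about 0.5 nm⁻¹.

Take the mildest condition giving adequate linkage, set aside links also present in the supernatant, and dock using the remainder with Cα limits of about 30 Å.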